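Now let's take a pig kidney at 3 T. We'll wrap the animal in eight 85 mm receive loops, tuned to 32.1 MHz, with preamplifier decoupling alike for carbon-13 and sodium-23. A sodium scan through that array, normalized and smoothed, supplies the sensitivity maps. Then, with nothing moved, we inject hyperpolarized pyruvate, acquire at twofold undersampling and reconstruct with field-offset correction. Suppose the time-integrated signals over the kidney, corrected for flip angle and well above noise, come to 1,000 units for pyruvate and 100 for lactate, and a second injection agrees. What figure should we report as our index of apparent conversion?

My first question is whether sodium maps can stand in for carbon maps. Sodium resonates near 33.8 MHz at this field, about 5% above the tuning frequency, so the loops will receive it less efficiently. What I need, though, is the spatial pattern of each channel. At these low, closely spaced frequencies, the fields in tissue are very similar. Different coupling between loops could change the patterns, but the preamplifier decoupling is alike for both nuclei, and nothing moves between scans. I expect only small map errors.

I also wonder whether the kidney's own sodium gradient, with its bright medulla, could print itself onto the maps. Normalization removes the anatomy common to all channels, and smoothing suppresses noise. Any remaining shading multiplies pyruvate and lactate equally in each voxel, because they are only about 400 Hz apart and see the same coil sensitivities. It could alter the regional ratio only by reweighting areas with different metabolism, which should be a minor effect.

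Then I consider whether undersampling could fold bright aortic pyruvate into the kidney. A second injection would reproduce that error, so agreement alone doesn't exclude it. But moving the ratio from 0.10 to 0.09 would take about 110 misplaced units of pyruvate. Eight surrounding loops with well-matched maps should handle twofold acceleration comfortably, and the offset correction limits blurring and displacement, so I think contamination that large is unlikely. Both signals are also well above the noise floor.

I would report the lactate-to-pyruvate area-under-the-curve ratio, 100/1,000 = 0.10. It is a dimensionless index of apparent pyruvate-to-lactate conversion, and it needs no further correction for the sodium calibration. I would state the acquisition window with it and avoid calling it a rate constant, since it also reflects lactate relaxation, clearance and pyruvate still in the blood.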